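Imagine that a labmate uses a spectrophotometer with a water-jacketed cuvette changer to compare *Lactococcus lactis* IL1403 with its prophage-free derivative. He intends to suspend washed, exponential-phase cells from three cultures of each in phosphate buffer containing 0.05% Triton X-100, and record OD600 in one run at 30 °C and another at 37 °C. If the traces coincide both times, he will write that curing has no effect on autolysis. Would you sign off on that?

Add cuvettes without Triton to the 37 °C run before signing off. In plain buffer at that temperature, the prophage-free strain lyses faster. Triton reduces its lysis to about the parent's level, and the pair also matches in Triton at 30 °C, so both planned runs would miss the difference.

He should complete the design with plain buffer at 30 °C, expecting weak lysis from both. Then he should compare the percentage drop in blank-corrected OD600 within each condition, against the spread among cultures, and report the gap as specific to detergent-free buffer at 37 °C.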